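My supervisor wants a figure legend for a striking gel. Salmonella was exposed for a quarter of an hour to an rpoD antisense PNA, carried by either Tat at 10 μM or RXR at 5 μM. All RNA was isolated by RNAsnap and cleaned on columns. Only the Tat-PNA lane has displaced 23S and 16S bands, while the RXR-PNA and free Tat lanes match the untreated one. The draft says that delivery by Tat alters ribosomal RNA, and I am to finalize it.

I cannot sign off on that claim yet. RNAsnap is hot formamide lysis, which can produce exactly this pattern after Tat-PNA treatment, even with cleanup. The normal lanes offer no reassurance, because neither free Tat nor RXR-PNA is expected to reveal the artifact.

What I need is the same treated culture lysed two ways and purified on matching columns. I will do that for each intact conjugate, adding scrambled versions and keeping the existing controls.

Half goes through RNAsnap. The rest gets ten minutes in RNAprotect, a 20-minute spin at 21,000 × g and 4°C, and five minutes at room temperature in pH 8.0 TE with lysozyme at 0.5 mg/mL, vortexed three times. Then come 3.5 volumes of RLT, ethanol to 60%, and miRNeasy purification.

I will compare 100 ng of each on a 7 M urea, 6% polyacrylamide gel with SYBR Gold. Should scrambled Tat-PNA also move the bands while lysozyme leaves them aligned, the claim goes, and I will remake the figure from lysozyme preparations.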